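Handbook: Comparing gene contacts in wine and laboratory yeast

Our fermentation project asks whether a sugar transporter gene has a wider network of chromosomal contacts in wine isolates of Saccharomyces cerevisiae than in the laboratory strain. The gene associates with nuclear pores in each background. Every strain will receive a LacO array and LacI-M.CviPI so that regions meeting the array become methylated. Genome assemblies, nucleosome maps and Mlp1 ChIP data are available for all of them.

Match the distance between array and pore anchor across strains. Simply using the nearest convenient insertion in each genome can manufacture a strain difference. At 3 kb or less, expect a several-fold to more than tenfold shortfall in distant contacts relative to 6–9 kb, most likely because the attachment restrains the array.

1. Using each strain's own assembly, find the nearest Mlp1 peak in either direction from the planned site. Equivalent positions may have different neighbors.
2. Choose a similar gap, about 7–9 kb, in every background. This is the step the comparison depends on most. Far larger gaps shift the partners away from pore sites.
3. If the closest partners also interest you, make a separate set at 2–3 kb, and compare those strains only with one another.
4. Keep arrays at 256 repeats, as other lengths are untested. Induce at a low level for around two hours, tuning the dose for maximal local methylation over that background's array-free enzyme control.
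5. Sequence methylated DNA recovered by immunoprecipitation. Quantify each nucleosome-depleted region, because fixed bins mix accessible DNA with poorly labeled DNA.
6. Call contacts at adjusted P below 0.05 and log2 enrichment above 0.7 over the control. Total those on other chromosomes or more than 30 kb away, and list the gap with each total.
7. Rebuild any close, low-scoring array beyond 6 kb before claiming a smaller network. Equal local signals do not show equal long-range sensitivity.
8. Establish the link to pores by comparing Mlp1 occupancy among partners with that among all nucleosome-depleted regions, and by deleting MLP1 and MLP2 together. Pore-dependent distant contacts should vanish while local ones survive.
9. Validate key pairs with targeted 3C, since they usually escape 4C, Hi-C and Micro-C.

These distances are provisional, and insertion context may contribute. Repeat any important strain difference from a second matched site.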